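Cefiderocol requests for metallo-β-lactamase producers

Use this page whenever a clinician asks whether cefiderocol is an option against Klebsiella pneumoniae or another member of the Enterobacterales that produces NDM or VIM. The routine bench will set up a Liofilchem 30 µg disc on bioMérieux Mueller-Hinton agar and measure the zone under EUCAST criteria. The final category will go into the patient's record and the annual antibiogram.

1. Accept a clearly susceptible zone, because these agree with microdilution.
2. Hold all other results as pending, whether within or below the area of technical uncertainty. Even below it, about three quarters test susceptible by commercial microdilution, so retesting just the uncertain band leaves many disputed results unchecked.
3. Set up microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth or a validated commercial equivalent, or refer the isolate. Include E. coli ATCC 25922 to verify the run.
4. Inoculate at 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours, since the breakpoints assume standard conditions.
5. Take the MIC as the first well showing only faint haze or a button under 1 mm, or follow the kit's instructions. This keeps readers consistent.
6. Report ≤2 mg/L as susceptible and higher values as resistant, subject to current EUCAST breakpoints. Wait for this value, because some small zones are confirmed as resistant.
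7. For the antibiogram, divide clearly disc-susceptible plus MIC-susceptible isolates by all those tested. State the method so that readers can compare rates.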